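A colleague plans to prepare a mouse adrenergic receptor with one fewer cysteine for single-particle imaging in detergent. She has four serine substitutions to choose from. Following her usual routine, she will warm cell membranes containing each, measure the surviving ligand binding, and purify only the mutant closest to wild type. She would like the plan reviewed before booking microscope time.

Rank all four in the imaging detergent. Human CB2 shows why: serine replacing its palmitoylated cysteine appears benign in membranes but sharply reduces stability in Façade-TEG with cholesteryl hemisuccinate, while a nearby substitution hurts in membranes and hardly matters once purified. Whether her receptor behaves similarly needs checking.

She can heat purified samples and membranes beside wild type, keeping batch, ligand, heating and assay alike, then divide surviving binding by initial binding. Shifts relative to wild type count when they exceed replicate scatter. The microscope time should go to the best performer in detergent.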